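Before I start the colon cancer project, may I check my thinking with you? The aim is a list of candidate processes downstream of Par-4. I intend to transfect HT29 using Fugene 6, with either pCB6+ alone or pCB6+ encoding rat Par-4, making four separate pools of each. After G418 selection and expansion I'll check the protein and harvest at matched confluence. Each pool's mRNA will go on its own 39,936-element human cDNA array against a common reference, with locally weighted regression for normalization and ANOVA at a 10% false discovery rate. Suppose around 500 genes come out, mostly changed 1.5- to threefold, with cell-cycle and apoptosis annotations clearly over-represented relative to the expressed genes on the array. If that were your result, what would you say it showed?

I would first ask what separates the two sets of pools besides Par-4. Both experience Fugene, the vector backbone, G418 and expansion, and you are matching confluence. Independent pools average over integration sites, provided each comes from a reasonable number of colonies. Founder effects would have to recur in the same direction across pools to produce this list, which is unlikely. Likewise, with the common reference kept in one channel, gene-specific dye bias should largely cancel between groups.

Selection is one thing that may not cancel. Par-4 favours apoptosis, so the surviving cells may express moderate amounts or have adapted to it. However, Par-4 often sensitises cells without killing them outright, and your protein check will show whether expression was retained. Some changes could reflect compensation or slower growth, particularly among cell-cycle genes. That would matter if you were claiming direct targets, but consequences of sustained expression belong on a list of candidate downstream processes.

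The rat transcript could also cross-hybridise with the human Par-4 spot. That might affect a few elements, so I would not interpret them as endogenous regulation, but it cannot explain 500 genes. Your enrichment comparison already uses the appropriate background of expressed genes on the array.

I would say that stable expression of rat Par-4 in HT29 produces modest, reproducible changes in about 500 transcripts, and identifies cell-cycle control and apoptosis as candidate downstream processes. Roughly 50 of those genes might be false discoveries, which is unlikely to account for clear enrichment. Whether the regulation is direct, and whether proliferation or death actually changes, are questions for follow-up. The design supports the list you want, and I would go ahead.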